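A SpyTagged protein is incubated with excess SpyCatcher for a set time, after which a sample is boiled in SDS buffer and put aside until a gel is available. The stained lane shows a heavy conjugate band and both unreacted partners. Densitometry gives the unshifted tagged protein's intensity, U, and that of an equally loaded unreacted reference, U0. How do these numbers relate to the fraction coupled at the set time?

Let f be the fraction coupled at sampling. The partners share a tube until electrophoresis separates them, and limited evidence suggests they can still join after boiling, perhaps through SpyCatcher refolding. If a fraction s of the remaining tagged protein couples while waiting, then U = U0(1 − f)(1 − s), so

1 − U/U0 = f + s(1 − f).

Because bonding is irreversible, s cannot be negative, and the stored lane gives only an upper bound. To obtain f, minimize s: repeat the reaction, heat in SDS at 95 °C for five minutes, and run the gel immediately. Comparing fresh and stored aliquots tests whether s is negligible.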